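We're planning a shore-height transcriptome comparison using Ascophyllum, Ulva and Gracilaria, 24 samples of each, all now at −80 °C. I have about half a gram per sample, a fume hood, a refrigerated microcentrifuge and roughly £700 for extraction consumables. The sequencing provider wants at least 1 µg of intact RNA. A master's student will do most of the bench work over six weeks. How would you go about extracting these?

I'd use CTAB/LiCl for Ascophyllum, whose phenolics and alginate tend to defeat columns, and guanidine lysis with silica columns for the other two. Agar producers like Gracilaria often yield several times more that way, probably through faster RNase inactivation and fewer handling losses. The choice is less certain for Ulva, so spend a week piloting in triplicate on spare tissue. Allow roughly £400 for 100 economical RNA columns, £120 for DNase and the rest for reagents and plastics, but get quotes first.

1. Grind each sample under liquid nitrogen and keep it as frozen aliquots. Start with 50 to 75 mg for Ascophyllum and 150 mg for the others, leaving plenty for repeats.
2. For Ascophyllum, add 1 mL of 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris (pH 8) and 25 mM EDTA, with 50 mM fresh DTT. Mix for 15 minutes at room temperature, then spin out the debris.
3. Extract that twice with an equal volume of 24:1 chloroform:isoamyl alcohol in the hood, spinning at 12,000 g for 15 minutes. Slowly add 0.3 volumes of ethanol before the second extraction to remove polysaccharides. Precipitate overnight in 2 M LiCl at 4 °C, pellet, wash with 70% ethanol and redissolve.
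4. For Gracilaria and Ulva, vortex for a minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Spin at 15,000 g for five minutes, mix the supernatant with one volume of absolute ethanol and load a column. Wash with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol. Spin dry and elute in 20 µL of water.
5. Treat everything with DNase, measure yield by Qubit, aim for ratios near 2, and check integrity. Send pilot traces to the provider, since plastid rRNA can lower the RIN of intact samples.

If Ascophyllum stays brown, add a column cleanup after LiCl. If a sample falls short, pool two or three of its lysates rather than overloading the buffer. For Ulva, a plant kit or CTAB is a good alternative.

Fix one method per species, then run six batches of 12 over weeks two to four, leaving a fortnight for repeats. Balance shore heights within every batch, so that the student's improving technique can't masquerade as a shore effect.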